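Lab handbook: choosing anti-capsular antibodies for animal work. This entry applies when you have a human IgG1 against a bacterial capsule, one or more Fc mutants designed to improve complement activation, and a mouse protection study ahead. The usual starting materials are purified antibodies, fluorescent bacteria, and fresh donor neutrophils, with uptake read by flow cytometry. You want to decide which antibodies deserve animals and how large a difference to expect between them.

1. **Put the recipient strain's serum in the main screen, at 2.5%.** This matters most. A wild type that seems inactive in human serum may drive uptake in mouse serum and protect mice, so human serum alone can inflate a mutant's lead. This small amount works with human neutrophils. Increase it only if the positive control is barely above background.

2. **Run 2.5% pooled human serum depleted of IgG and IgM alongside.** This shows clinical promise. Retest finalists in 5% normal human serum, which contains natural antibodies.

3. **Check for equal binding, then titrate parent and mutants twofold from about 8 µg/mL.** Unequal binding would confuse the Fc comparison.

4. **Opsonize for 20 minutes at 37°C, add one neutrophil per ten bacteria, shake for 30 minutes, and fix.** Prefer the challenge strain, since the mice will face it.

5. **Give each serum its own controls.** No antibody and an irrelevant IgG1 define background. Every candidate also goes into heat-inactivated serum (56°C, 30 minutes), which should eliminate complement-dependent uptake. Use confocal microscopy to distinguish swallowed bacteria from attached ones.

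6. **Compare mean fluorescence curves within each serum.** The advantage equals wild-type concentration divided by mutant concentration at matched uptake, or a lower bound if the wild type never matches. Retain raw values, because normalization hides the wild type's shift between sera.

7. **Choose from the mouse curves, favoring antibodies active in both sera.** A smaller lead there calls for planning a smaller animal effect. Expect a narrower gap with the mutant still ahead.

8. **Dose the parent at the mutant's level and about three times higher.** Never treat it as inert. This is your check, as the species effect has little evidence behind it and the assay is not validated for predicting doses.

9. **Record bacteremia and survival by sex.** Lung counts at 24 hours may not distinguish variants, and males may be less protected.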